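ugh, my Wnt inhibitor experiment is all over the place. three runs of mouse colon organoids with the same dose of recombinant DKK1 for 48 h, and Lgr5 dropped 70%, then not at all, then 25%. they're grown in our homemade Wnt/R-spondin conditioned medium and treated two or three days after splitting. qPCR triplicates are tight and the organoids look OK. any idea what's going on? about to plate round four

My best bet is the conditioned medium. DKK1 blocks LRP5/6, so its effect depends on how much Wnt and R-spondin it's up against, and homemade Wnt varies between batches and fades in the fridge. Check whether your three results track with batch or age. For round four, use one pooled lot, thawed fresh.

Next is organoid state, since day two and day three cultures can differ in size and stem cell content. Plate similar fragment numbers and always treat on day two, with a full medium change. The third suspect is the DKK1 losing activity, so use single-use aliquots with 0.1% BSA and replenish at 24 h.

Before plating, compare Lgr5 delta Ct across the old untreated controls. A shifting baseline points to the medium or cultures, while a steady one makes the DKK1 more suspect. Tight qPCR triplicates only vouch for the pipetting.

I'd run your usual and half-strength conditioned medium, each with no DKK1, your dose and three times that, in three culture wells apiece. Add Axin2 and collect an extra set at 24 h if you can, since it's a more direct Wnt readout.

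Include 5 to 10 µM XAV939 as a positive control. If that works and fresh DKK1 stays erratic, switch to recombinant R-spondin and a titrated, defined Wnt source.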